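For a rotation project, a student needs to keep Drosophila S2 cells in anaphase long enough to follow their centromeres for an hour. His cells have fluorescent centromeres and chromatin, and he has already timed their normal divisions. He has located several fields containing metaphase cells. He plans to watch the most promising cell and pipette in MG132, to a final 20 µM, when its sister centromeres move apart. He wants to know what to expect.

MG132 takes effect after a lag that depends on cell type, and anaphase arrest requires it to act after sufficient securin destruction but before cyclin B runs out.

**1. What will happen to his chosen cell?**

It will probably exit mitosis normally. His timing suits human U2OS and RPE1 cells, which can be dosed at onset or 1–2 minutes earlier. S2 cells need a head start of roughly 30–60 minutes.

**2. How can he provide that when onset is unpredictable?**

He should choose his cells after dosing. He marks many metaphases, records a baseline, adds 20 µM MG132 and leaves it in. He then cycles through the positions every five minutes for two hours or more, keeping cells that begin anaphase about 30–60 minutes into treatment.

**3. How will he know that he chose correctly?**

Their chromatids should remain apart and condensed, without nuclei reforming, well after controls finish. Because few cells support the window, he should plot each outcome against the time from addition to onset.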